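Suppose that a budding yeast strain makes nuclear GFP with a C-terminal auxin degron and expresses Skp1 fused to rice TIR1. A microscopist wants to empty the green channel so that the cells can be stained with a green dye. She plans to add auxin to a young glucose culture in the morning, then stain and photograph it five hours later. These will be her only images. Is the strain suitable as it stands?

The strain is suitable, because she will look only after five hours.

The choice of receptor matters when an experiment depends on the early course of depletion or on the amount of protein present beforehand. For C-terminally tagged GFP in budding yeast, plain TIR1 clears the nucleus in about 20 minutes, whereas the Skp1 fusion takes about two hours, even though it was designed for efficient degradation. Plain TIR1, however, lowers the reporter by about 30% without any auxin, while the fusion preserves it. Someone who needed an empty nucleus within half an hour, or an undisturbed starting level, would have to weigh these properties.

Neither need arises here. Five hours leaves even the slower receptor about three hours to spare, and no measurement refers to the initial brightness. Building a second strain would give her the same dark background.

She should therefore keep her strain, add 1 mM of the auxin NAA in early log phase, and stain at five hours as planned.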